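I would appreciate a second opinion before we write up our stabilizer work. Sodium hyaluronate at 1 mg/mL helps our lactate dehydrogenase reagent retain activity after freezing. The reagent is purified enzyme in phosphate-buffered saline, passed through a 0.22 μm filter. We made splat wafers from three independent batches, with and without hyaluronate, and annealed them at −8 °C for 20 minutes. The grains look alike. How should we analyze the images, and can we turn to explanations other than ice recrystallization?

The standard comparison of a solution with and without additive can miss inhibition when the real product contains cells, because cells may change the additive's behavior. Your product is a filtered solution of purified enzyme, and your wafers were made from that very solution. The standard comparison is therefore the right one, and no extra groups are needed.

Measure the ten largest crystals in each field and average them, then average the fields to get one value, G, per batch and condition. Calculate G(with hyaluronate)/G(without) for each batch. Find the mean log ratio and its confidence interval, and convert both back to the ratio scale. Count batches as your replicates, since fields from one wafer are not independent.

If the ratio is near one and the interval excludes a meaningful reduction, report no detectable inhibition in the reagent at 1 mg/mL under these conditions. If the interval is wide, add batches. With a clear negative, it is reasonable to investigate other explanations, such as reduced enzyme aggregation.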